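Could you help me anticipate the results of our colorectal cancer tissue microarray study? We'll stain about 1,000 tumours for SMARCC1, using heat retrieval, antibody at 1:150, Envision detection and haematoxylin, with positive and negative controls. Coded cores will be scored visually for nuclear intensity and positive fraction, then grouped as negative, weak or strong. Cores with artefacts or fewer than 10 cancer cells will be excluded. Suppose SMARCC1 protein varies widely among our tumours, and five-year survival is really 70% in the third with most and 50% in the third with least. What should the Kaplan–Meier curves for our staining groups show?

Your curves will depend on how faithfully the staining groups preserve the true ranking of SMARCC1 levels. Visual scoring is subjective, so some borderline tumours will land in the wrong group. Because the cores are coded, those errors should be unrelated to outcome and will tend to narrow the gap. Erasing it would require scores almost unrelated to protein level, which is unlikely with a controlled nuclear stain and wide variation between tumours. As a rough illustration, if a quarter of each extreme group really belonged in the middle third, with survival near 60%, you would still see about 67.5% against 52.5%.

A small core can also misrepresent a patchy or unevenly fixed tumour. Your exclusions remove the worst cases, and the remainder should mostly add a little more of the same dilution.

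Your three categories also needn't correspond to thirds. A small negative group would have a less precise curve, while a very large strong group would include middling tumours and sit closer to the average. That changes the spacing but shouldn't change the order. With about 300 patients per group and reasonably complete follow-up, the standard error of the difference between the extremes is roughly four percentage points, so a gap of 15 points should be clear.

You should see the strong group surviving best, the negative group worst and the weak group most likely between them. At five years, expect roughly 65 to 70% for strong, around 60% for weak and 50 to 55% for negative. The overall log-rank or trend test will probably be significant, although neighbouring curves may overlap early and may not differ significantly on their own. Your design should recover the real association, slightly attenuated.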